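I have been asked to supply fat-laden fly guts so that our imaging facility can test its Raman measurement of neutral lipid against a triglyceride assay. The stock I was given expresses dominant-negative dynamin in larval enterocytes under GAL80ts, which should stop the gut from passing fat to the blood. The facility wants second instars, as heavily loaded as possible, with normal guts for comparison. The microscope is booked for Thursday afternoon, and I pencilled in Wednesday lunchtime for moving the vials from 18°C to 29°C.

Above all, I need to move that shift to Thursday morning, about 6 hours before dissection. Starting on Wednesday sounds like a way to collect more fat, but this block loads the gut only briefly. Droplets build up over 3 to 6 hours and are strongly reduced by 24, so my loaded sample could be no fatter than the control. Perhaps prolonged loss of dynamin impairs uptake as well as export, though that is untested.

The timing rests on qualitative imaging, so I should check it on our food first. I will stain with Nile red at 0, 3, 6, 9, 12 and 24 hours, alongside driver-only larvae shifted identically, and take the earliest time that resembles lipophorin knockdown.

For the session itself, I will rear the larvae almost to the required stage at 18°C and transfer them to prewarmed food in staggered batches, so that nobody's microscope delay lengthens the induction. I will stain siblings at each dissection. If they look lean, my next move is to look earlier.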